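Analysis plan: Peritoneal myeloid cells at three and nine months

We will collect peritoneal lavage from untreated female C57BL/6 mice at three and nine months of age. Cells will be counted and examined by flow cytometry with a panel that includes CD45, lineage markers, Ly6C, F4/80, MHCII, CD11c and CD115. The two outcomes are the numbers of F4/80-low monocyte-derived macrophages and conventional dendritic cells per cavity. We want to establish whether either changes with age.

Lineage assignment will use intracellular RELMα, thresholded on a fluorescence-minus-one control. CD115 alone would overstate macrophages because F4/80-low MHCII+ CD115+ CD11c+ cells include apparent dendritic cells, which CD64 and CD206 cannot reliably distinguish.

For each mouse, RELMα+ double-positive cells will join the CD115+ CD11c− macrophage count, and RELMα− double-positive cells will join the CD115− CD11c+ dendritic cell count. We will compare these totals between ages. Because the rule has limited supporting evidence, we will also test whether our conclusions survive allocating the entire subset to either lineage.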